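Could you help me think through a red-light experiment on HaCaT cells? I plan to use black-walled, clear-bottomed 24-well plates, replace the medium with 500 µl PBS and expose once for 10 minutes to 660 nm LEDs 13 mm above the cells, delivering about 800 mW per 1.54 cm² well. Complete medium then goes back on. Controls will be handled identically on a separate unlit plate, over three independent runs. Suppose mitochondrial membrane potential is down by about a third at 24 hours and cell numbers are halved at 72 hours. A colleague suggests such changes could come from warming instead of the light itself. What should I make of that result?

I'll start with the energy. Ten minutes at 800 mW is 480 J per well, or about 310 J/cm², while 500 µl of PBS needs only about 2 J per degree. Saline absorbs roughly 0.1% of this light, so direct warming is negligible.

The black walls are different, because they absorb the diverging light and touch the liquid. If they catch 10–30%, that is 80–240 mW. Against a rough heat loss of 10 mW per degree, I get a rise of about 8–24 °C, developing within minutes, before adding waste heat from LEDs only 13 mm away. Reaching the damaging mid-40s is plausible from 37 °C, and possible from room temperature. The separate unlit plate experiences none of this.

Heat injury could produce both depolarisation and fewer cells. So could photochemistry at this high dose, and these readouts cannot separate them.

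I think substantial warming is likely, so I wouldn't attribute the result to light itself. Whether heat explains it all needs a test. I would log temperature at the well bottom with a fine, shaded thermocouple, reproduce that temperature course in the dark, and repeat the illumination with temperature held constant. Only an effect that survives cooling supports a nonthermal action.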